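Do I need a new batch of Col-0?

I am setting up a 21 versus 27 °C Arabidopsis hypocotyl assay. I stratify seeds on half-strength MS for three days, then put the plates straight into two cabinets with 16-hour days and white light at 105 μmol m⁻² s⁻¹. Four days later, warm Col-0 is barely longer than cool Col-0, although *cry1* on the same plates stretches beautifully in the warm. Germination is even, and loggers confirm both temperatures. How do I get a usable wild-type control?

Best answer: The telling detail is that *cry1* responds well beside a nearly unresponsive Col-0 on plates warmed from germination in bright, long days. That is the expected pattern when CRY1, an inhibitor of PIF4, masks the response in young seedlings. Fresh seed would probably behave the same way.

1. Pick a matched intensity, schedule and photoperiod. For a four-day assay in long days or continuous light, reduce the light to about 10 μmol m⁻² s⁻¹ and expect an increase near 150%. Compromising at 40 to keep controls short costs about half of that. To stay near 100, grow everything at 21 °C for four days and then shift half to 27 °C for four more, which can more than triple length relative to controls. If short days suit your question, seven 8-hour days at 150 can give around a 200% increase from germination.

2. Run both genotypes at several intensities on your chosen schedule, and compare short with long days. Evidence for these values is limited, lamp spectra differ, and 10 may not be the optimum.

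3. Measure 30 or more seedlings per genotype and temperature in each of three biological replicates.

4. Use mean lengths to compute 100 × (L27 − L21)/L21, and divide each mutant's result by that of Col-0. Show the lengths as well, since tall controls shrink a percentage.

5. Revise what you expect from the mutants. In dim light or after cool pre-growth, *cry1* should give a smaller percent increase than Col-0. The reason is unresolved, and it does not establish that CRY1 directly promotes warm signaling. If you adopt the transfer schedule, add *pif4*, which should hardly respond, and *phyB*, which should retain roughly a third of the normal response.

With your cabinets, I would try the transfer first, since it only requires four more days.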